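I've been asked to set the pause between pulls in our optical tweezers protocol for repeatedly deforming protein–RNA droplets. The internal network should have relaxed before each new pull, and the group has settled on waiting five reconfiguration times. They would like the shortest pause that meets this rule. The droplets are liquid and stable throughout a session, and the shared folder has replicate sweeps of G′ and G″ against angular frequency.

My pause depends on the slowest relaxation. Inverting the crossover frequency could give me something near the fast conformational time if that mode's viscosity tops about a quarter of the slow one's. I might then wait ten times too briefly and pull on a network that is still stressed.

I'll fit both moduli at once with two terms, G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], and take the longer time, τ₁. After confirming that the sweeps cover 1/τ₁, I'll set the pause to 5τ₁, using its upper bootstrap limit.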